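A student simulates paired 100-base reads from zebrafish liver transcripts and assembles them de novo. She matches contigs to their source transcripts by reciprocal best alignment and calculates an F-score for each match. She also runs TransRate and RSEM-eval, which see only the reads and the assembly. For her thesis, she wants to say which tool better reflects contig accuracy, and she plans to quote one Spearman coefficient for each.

1. What would a quick verdict from those two coefficients get wrong?

It could mistake treatment of redundancy for skill at grading sequences. Both tools allocate shared reads probabilistically, so a correct contig nested within a better one may receive none and score at the bottom while keeping a high F-score. Many such contigs can depress one tool's coefficient far more than the other's.

2. How can she identify them?

She should plot each score against F and look for a bottom band reaching high accuracy. She flags TransRate's minimum and, as a starting rule, RSEM-eval scores of zero or less. Because misassemblies also score badly, she verifies that accurate flagged contigs have almost no assigned reads and lie within others.

3. What belongs in the thesis?

She should present the comparison twice, with all matched contigs and without those flagged by either tool. Each version needs its contig count, both coefficients, and their difference with a paired bootstrap interval, alongside the flagging rules and counts. If the versions disagree, she concludes that the ranking depends on bottom-scored contigs.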